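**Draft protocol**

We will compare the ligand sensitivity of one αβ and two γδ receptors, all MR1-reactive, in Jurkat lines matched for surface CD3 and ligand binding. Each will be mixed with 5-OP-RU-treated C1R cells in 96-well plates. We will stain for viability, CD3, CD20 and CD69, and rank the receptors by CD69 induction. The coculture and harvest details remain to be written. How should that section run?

**Comments**

The ranking will rest on a snapshot of a moving response. Whenever later events can undo an initial difference, a delayed snapshot makes that difference look small. Blocking dynamin in the larval fly gut, for example, traps fat within hours, but much of it is gone a day later, possibly because uptake also fails.

Here the undoing comes from CD69 nearing its upper limit, which lets inefficient receptors overtake their early deficit. If you fill the blank with the customary overnight incubation, you could report three unequal receptors as equivalent. Even a gap of around tenfold in early sensitivity can disappear at a given dose, so specify an early harvest:

1. Mix 100,000 Jurkat cells with 50,000 presenting cells in triplicate, titrating 5-OP-RU from 0.0001 to 1 nM.
2. Include vehicle, receptor-negative and plate-bound anti-CD3 controls.
3. Stop everything at four hours, since overnight anti-CD3 could disguise a sluggish line.
4. Measure CD69 intensity and percentage positive on live CD20-negative cells, and compare the doses needed for equal responses.
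5. If the lines match, sample earlier or measure CD3ζ phosphorylation before calling them equivalent.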